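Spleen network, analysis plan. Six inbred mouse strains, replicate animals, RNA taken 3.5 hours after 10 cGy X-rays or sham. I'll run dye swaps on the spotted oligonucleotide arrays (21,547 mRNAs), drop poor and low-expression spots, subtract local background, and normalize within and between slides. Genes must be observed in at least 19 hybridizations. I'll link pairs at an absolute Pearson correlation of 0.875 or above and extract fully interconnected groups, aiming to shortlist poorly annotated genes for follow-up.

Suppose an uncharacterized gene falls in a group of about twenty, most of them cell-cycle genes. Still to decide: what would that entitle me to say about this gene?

I first want to know how hard such a group is to produce by accident. In a fully connected group of twenty, my gene must correlate at 0.875 or more in magnitude with all nineteen others, each accounting for at least about 77% of its variance. Those links are not independent, but chance is still a poor explanation for joining so tight a group.

Could nonspecific signal make the spots move together? It would have to dominate their variation after weak spots were removed, background was subtracted and slides were normalized, with dye swaps also countering dye bias. Residual artefacts should group probes by intensity, position or sequence composition, and would have little reason to collect mostly cell-cycle genes. I think that is unlikely here. Cross-hybridization of this one probe to a cell-cycle transcript is a narrower possibility, which a quick sequence search can address.

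Next I ask what the real covariation represents. Spleen is a mixture of cells, and its proportion of dividing lymphoid and erythroid cells can vary among animals and strains. A gene expressed in those cells could follow cell-cycle genes closely without helping to run the cycle. That is plausible enough to limit a functional claim, although it still leaves the gene a sensible candidate. Likewise, membership alone does not show that irradiation drove the shared variation.

I would be entitled to say that the gene is tightly co-expressed with a cell-cycle group in these spleens, and is therefore a good candidate for a role in the cell cycle or an associated proliferative process. I would check the signs first, since an absolute cutoff also admits genes that fall as the others rise. That justifies the shortlist as planned. Calling it radiation-responsive needs the irradiated-versus-sham comparison, and assigning it a function needs a perturbation, such as knockdown in dividing cells.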